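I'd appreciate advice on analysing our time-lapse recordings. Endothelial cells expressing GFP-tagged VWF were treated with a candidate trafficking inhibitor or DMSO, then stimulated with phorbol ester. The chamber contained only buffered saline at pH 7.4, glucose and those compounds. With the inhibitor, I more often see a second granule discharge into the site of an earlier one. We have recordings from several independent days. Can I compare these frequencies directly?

Yes. Such comparisons mislead when anti-VWF in the bath traps cargo and combines with slowed release to promote cumulative fusion. Your chamber contained no antibody and was at neutral pH, so that concern does not apply. Score the movies blind, divide cumulative events by all fusion events, and compare inhibitor with DMSO within each day, using days as replicates. Count actual second fusions, since a lingering granule alone is not one. Report the difference as the inhibitor's effect, noting that live imaging misses some events because emptied granules become invisible.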